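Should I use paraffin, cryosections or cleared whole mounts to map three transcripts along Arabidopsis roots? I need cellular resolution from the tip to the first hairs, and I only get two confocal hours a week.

I'd use cleared whole mounts with multiplexed HCR RNA-FISH. Arabidopsis roots are only about 100 to 150 µm thick, so you can resolve cells while keeping the tip-to-hair axis intact and see all three transcripts in the same root. Getting that whole length into one section is difficult.

Start with seedlings about five days old and follow a published plant whole-mount HCR protocol. Fix in 4% formaldehyde or FAA, permeabilize through alcohols, digest the walls briefly, and hybridize overnight at 37 °C. Amplify overnight at room temperature, then clear in ClearSee for a day or a few. Aim for about 20 probe pairs per transcript, with a different amplifier for each. Alexa Fluor 488, 546 and 647 work well together, with the weakest transcript in far red, where autofluorescence is lowest. Add Calcofluor White or SR2200 for cell outlines.

Wall digestion is the step to optimize, since too little excludes probes and too much breaks the tips. Try three times using a transcript with a known pattern, and include a no-probe control. Small mesh baskets save a lot of damage during washes.

To stretch your confocal hours, mount roots in parallel with a thin spacer and screen them on a widefield microscope first. The first hairs are usually within 1 to 2 mm of the tip, so three or four tiles at 20x should cover it. Take 2 µm steps from the surface to just past the midplane, and save 40x for ambiguous cells. Budget roughly 15 to 20 minutes per root, or five or six roots a session.

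Paraffin with chromogenic detection is the fallback if probes won't reach the stele or confocal time proves too tight, since it needs only brightfield, though usually with one transcript per section. For very rare transcripts, try smFISH on root squashes, accepting some loss of anatomy. I'd skip cryosections, which preserve these fragile roots poorly.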